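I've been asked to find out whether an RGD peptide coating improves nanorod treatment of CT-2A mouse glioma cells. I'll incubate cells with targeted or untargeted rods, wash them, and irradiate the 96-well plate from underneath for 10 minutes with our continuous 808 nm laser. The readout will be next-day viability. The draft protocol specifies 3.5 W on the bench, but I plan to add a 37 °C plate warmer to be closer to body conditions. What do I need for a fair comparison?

Adding the warmer means I can no longer rely on 3.5 W. There are mouse glioma and melanoma cultures in which this sort of exposure spares viability at room temperature but reduces it at 37 °C, starting at roughly 1.5–2 W, with no rods involved. If mine respond that way, both groups could die regardless of coating, and I might discard a useful peptide.

Could I just put a probe in a well on the bench? No, because medium there gains only around two degrees at powers well above those that injure the warmed cultures. Perhaps the higher starting temperature is responsible, or perhaps the warmer absorbs light or holds heat. That is unresolved, and my next steps are the same either way.

First, I'll assemble the final arrangement, including the warmer, plate type, medium volume and beam distance. Everything depends on testing the setup I will really use.

Second, I'll seed CT-2A cells and take them through the incubation and washes without rods.

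Third, once they are at 37 °C, I'll give replicate wells 10 minutes at 0.5 W, and further sets half a watt more each, up to 2.5 W. Reference wells will get the same time on the warmer with no beam.

Fourth, I'll measure viability against those references after 24 hours and pick a power beneath the first fall. If even the bottom setting causes a loss, I'll extend the range downward. Going low need not ruin the treatment, since about 1 W can kill nearly all nanorod-loaded glioma cells in a warm setup of this kind.

Fifth, I'll compare targeted rods, untargeted rods and no rods, each lit and unlit, retaining the lit wells without rods in every experiment. I'll use several matched rod concentrations so that complete killing doesn't conceal a difference.

I'm taking 3.5 W out of the draft and seeding the rod-free plate first.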